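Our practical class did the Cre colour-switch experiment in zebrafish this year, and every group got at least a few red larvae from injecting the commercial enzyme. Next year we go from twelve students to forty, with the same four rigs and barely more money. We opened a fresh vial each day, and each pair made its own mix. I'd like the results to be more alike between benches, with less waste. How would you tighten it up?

Have one demonstrator make a single mix each session, and hand out 2 to 3 µl per rig on ice. That removes pipetting differences and most of the waste. A glycerol stock kept in a freezer block at minus 20 °C should last the course, so stop opening a vial daily.

Check this year's dilution before reusing it. For TAT-Cre, aim for 1 to 2 ng per embryo (1 nl of 1 to 2 µg/µl), since at 0.5 ng most larvae are mosaic and small volume errors matter. Preparations vary, so test yours before term.

Injection will then be your main variable. Supply pre-pulled needles, calibrate each to 1 nl in oil, and let students practise with phenol red first. Run the twenty pairs in five waves, pulling dividers in turn so everyone gets one-cell embryos, and pool each wave's clutches.

Score the fraction of survivors that are red at a fixed age. Include a demonstrator-injected dish each session to separate enzyme trouble from technique and provide spare larvae.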